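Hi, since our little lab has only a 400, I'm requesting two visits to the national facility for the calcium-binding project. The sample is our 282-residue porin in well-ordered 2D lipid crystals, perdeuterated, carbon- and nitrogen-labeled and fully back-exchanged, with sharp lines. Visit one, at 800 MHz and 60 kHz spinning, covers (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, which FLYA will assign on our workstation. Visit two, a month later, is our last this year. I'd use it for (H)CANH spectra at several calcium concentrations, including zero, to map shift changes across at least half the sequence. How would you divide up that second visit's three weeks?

Before dividing the time, I need to know whether visit one will deliver enough assignments, because a shifted peak maps nothing until it has a residue number. Half the sequence means at least 141 residues, assigned and traceable through the titration.

Full back-exchange removes my worry about invisible amides in the barrel, and sharp lines argue against poor sample order. The six experiments also form the right pairs for linking through CA, CO and CB. But sharp lines describe only the residues that appear. These experiments rely on cross-polarization, and mobile porin loops often give weak or absent signals even in good crystals. The longer transfers, especially the sequential CB experiment, will lose more residues. In 282 residues of largely beta structure, gaps and similar shifts leave short fragments that are hard to place, and FLYA cannot supply missing links.

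If, as a guess, 70% of residues are visible and two-thirds of those are securely assigned, I get about 130, before any titration overlap. The missing ones could well include the acidic loop residues likely to bind calcium. The 400 is unlikely to fill those gaps, and there is no third visit.

The titration itself should not need three weeks. Allowing roughly a day or a little more per (H)CANH, five or six pre-equilibrated samples, including zero calcium, fit into about eight days.

I see a substantial risk that a titration-only visit would leave fewer than half the residues mapped. I would allocate one day to setup, eight to the calcium series and twelve to further assignment, using longer acquisitions of the weakest sequential experiments and amide-to-amide correlations, including at saturating calcium if new peaks appear. I would inspect the FLYA results during the intervening month to target those twelve days, releasing them to the titration only if secure, resolved assignments already comfortably exceed 141.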